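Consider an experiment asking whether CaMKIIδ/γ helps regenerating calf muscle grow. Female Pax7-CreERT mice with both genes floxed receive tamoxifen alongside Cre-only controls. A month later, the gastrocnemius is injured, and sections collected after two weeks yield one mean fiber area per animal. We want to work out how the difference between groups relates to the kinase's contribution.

Fiber growth responds to protein. Once synthesis stops, the amount per cell is roughly P = P₀ × 2^(−t/h) × 2^(−n), for starting amount P₀, time t, half-life h and n divisions.

In quiescence, n is near zero. Preliminary evidence, checkable by blotting fresh satellite cells, suggests CaMKII survives three months, so increasing t is unreliable. The group difference can therefore understate its contribution.

Instead, increase n, since five divisions leave about 3% at most. Injure both groups, allow eight weeks of regeneration, and confirm depletion by blotting a parallel cohort's myoblasts. Then reinjure and measure area 14 days afterward.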